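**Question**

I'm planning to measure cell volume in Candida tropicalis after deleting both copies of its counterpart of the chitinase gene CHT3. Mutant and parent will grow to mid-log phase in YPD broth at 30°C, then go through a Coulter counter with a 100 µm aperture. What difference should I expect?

**Best answer**

Your instrument assigns one size to whatever passes through together, and unresolved groups always make individuals seem large. At hyperexcitable fly synapses, supposedly single transmitter packets look oversized, probably because several are released at once.

I suspect your daughters will stay attached, giving larger volumes and lower counts even if each cell is normal.

In Candida albicans, this defect depends on conditions. The cht3Δ/Δ mutant clusters in YPD broth at 30°C and 37°C, but shows no obvious defect on Winge agar at 30°C. Try that method on both strains: grow on the agar for 24 hours, restreak for 14 hours, and harvest straight into PBS. It's unproven in your species, so check by microscopy, and measure individual cells from images if clusters remain.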